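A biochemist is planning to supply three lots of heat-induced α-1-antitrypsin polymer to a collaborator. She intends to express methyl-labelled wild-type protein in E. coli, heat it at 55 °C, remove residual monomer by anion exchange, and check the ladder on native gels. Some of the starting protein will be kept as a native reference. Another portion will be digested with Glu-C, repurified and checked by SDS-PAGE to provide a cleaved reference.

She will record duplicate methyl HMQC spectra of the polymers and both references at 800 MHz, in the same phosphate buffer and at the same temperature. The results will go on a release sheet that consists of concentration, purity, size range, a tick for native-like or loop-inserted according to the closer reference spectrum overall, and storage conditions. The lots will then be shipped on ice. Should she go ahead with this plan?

A loop-inserted polymer will earn the right tick only if it gives a readable spectrum, that spectrum comes from polymer, and the two references really differ. Size is the obvious worry, since chains of 45 kDa subunits tumble slowly. However, methyl groups rotate rapidly, HMQC preserves their slowly relaxing signal, and antitrypsin polymers are flexible chains whose subunits retain some independent motion. Broader lines and a bias towards shorter chains are likely, especially without deuteration, but enough peaks should survive for an overall comparison.

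Residual native monomer could mislead, because its sharp peaks would count for more than its mass. Anion exchange addresses that risk, and the native gels would reveal substantial carryover. Fresh monomer is unlikely to appear during acquisition or shipment on ice, as these polymers are extremely resistant to dissociation.

The least directly tested step is the conformation of the cleaved reference, since SDS-PAGE shows cutting without proving insertion. Yet Glu-C cuts the exposed reactive loop, and in wild-type protein that loop then inserts spontaneously into sheet A. Incomplete or excessive digestion should show on the gel, while the rearrangement should be evident from widespread methyl shifts relative to the native spectrum. With buffer and temperature matched, those shifts are unlikely to have another cause.

Resemblance to cleaved protein cannot establish whether a subunit holds its own loop or a neighbour's, nor whether heated material reproduces polymers formed in the liver. That would matter if the sheet specified a linkage mechanism, but it states only which reference is closer, and a few differences at the subunit junctions are unlikely to reverse that judgement.

The measurements support the modest claims on the release sheet, and she should go ahead as planned.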